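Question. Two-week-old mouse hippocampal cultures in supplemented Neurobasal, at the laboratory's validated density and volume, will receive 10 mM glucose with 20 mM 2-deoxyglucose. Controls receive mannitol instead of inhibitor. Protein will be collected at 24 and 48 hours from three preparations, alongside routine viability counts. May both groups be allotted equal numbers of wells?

Model answer. Equal allocation assumes that a medium adequate for resting cells remains adequate under challenge. That fails when the challenge makes a modest supply limiting. With this inhibitor, glucose levels tolerated alone can become insufficient: at 1:2, death rises as both sugars fall, possibly because too little flux remains.

That problem requires low absolute glucose, however. This plan uses 10/20 mM, in the cell type and medium where survival can stay at control levels for four days, twice the planned exposure. There is no reason to budget for extra losses. Allot equal wells, harvest both groups together at each time, and compare them within preparations.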